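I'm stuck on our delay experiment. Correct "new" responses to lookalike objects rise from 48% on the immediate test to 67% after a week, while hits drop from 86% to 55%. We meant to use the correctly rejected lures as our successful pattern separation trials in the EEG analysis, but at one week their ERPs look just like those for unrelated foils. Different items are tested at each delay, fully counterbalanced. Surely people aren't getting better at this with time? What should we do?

They aren't improving. Forgetting the original also produces a "new" response to its lure, and misses have risen from 14% to 45%. Subtracting misses from lure rejections shows discrimination falling from 34 to 22 points. Many of your one-week rejections are therefore probably forgotten items, which would explain ERPs resembling those for foils.

With the existing data, report that corrected score or d′ for repeats against lures, and avoid labelling correct rejections as pattern separation. The correction is only approximate, because a lure may fail to cue an original that an exact repeat would bring to mind. If you collected confidence, examine confident rejections separately, although forgotten items can be confidently rejected too. Otherwise, compare lure rejections, lure false alarms, hits, misses and foils at each delay, and test whether the lure versus foil ERP difference tracks each person's corrected score. Binary responses cannot tell you which individual rejections involved memory.

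For the next run, use old/similar/new responses, and follow "similar" with a brief question about what changed or whether they recall the original. Treat lures called similar with the original remembered as your successful trials, though even these are only an indirect marker of pattern separation. Score each delay as P(similar | lure) minus P(similar | foil) to allow for guessing. Delay the response prompt until about 1.2 seconds after onset to limit motor activity in the ERP.

Pilot for roughly 30 clean successful trials per person at each delay. If a week leaves too few, add a second study exposure for both delays or shorten the interval to 24 to 48 hours.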